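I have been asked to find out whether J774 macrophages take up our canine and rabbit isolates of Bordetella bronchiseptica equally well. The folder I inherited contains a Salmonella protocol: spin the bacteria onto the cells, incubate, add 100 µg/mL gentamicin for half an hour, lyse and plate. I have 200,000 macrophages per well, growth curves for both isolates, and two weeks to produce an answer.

Most people would simply run the Salmonella protocol, but the arithmetic worries me. At 100 bacteria per cell, I add 20 million colony-forming units (CFU). Recovery could be just 0.01%, or 2,000 CFU, while 99.9% killing would leave 20,000 outside. True counts of 2,000 and 4,000 could then read as 22,000 and 24,000. Rinsing helps, but adherent bacteria stay. A longer treatment would give these cytotoxic organisms more time to damage the cells.

My first job is therefore to establish the dose. I will put each isolate's full inoculum into assay medium without macrophages, with gentamicin at 0.25, 0.5, 1 or 2 mg/mL. After 30 minutes at 37 °C, I will wash away the drug and plate the entire sample. I want the lowest concentration that reliably gives blank plates for both. I expect about 1 mg/mL, although that estimate rests on little evidence. Input multiplied by the surviving fraction must fall far below my smallest recovered count.

Next I will infect for an hour with no spin. Forced contact hastens necrosis, and necrotic cells admit gentamicin, so the more toxic isolate would seem to avoid uptake.

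Then comes the 30-minute treatment. For 1 mg/mL, I need 20 µL of 50 mg/mL stock per mL of final volume. Afterward I will test the medium for lactate dehydrogenase. If it exceeds the uninfected level, I will repeat with fewer bacteria or a shorter infection. Otherwise I will wash, lyse in 0.5% Triton X-100, plate, and calculate percent recovery as 100 × recovered CFU / input CFU.

Because so much drug might reach internal bacteria, I will verify any difference with inside/outside staining. Parallel wells will get 40–100 nM bafilomycin A1 with the gentamicin. Higher counts there would suggest lysosomal killing during treatment.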